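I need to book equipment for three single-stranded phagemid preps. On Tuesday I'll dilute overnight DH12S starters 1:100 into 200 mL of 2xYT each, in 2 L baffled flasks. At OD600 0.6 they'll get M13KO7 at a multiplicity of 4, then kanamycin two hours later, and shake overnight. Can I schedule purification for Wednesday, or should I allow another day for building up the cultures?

A hundredfold expansion makes me ask which generation is expected to do the producing. Offspring of infected cells can be poor producers, perhaps because the activity wears off with division. In this system, yield can reflect the cells infected at the start, so early infection can cost several-fold and subsequent dilution can cost everything, even with plentiful helper.

For that to affect you, the expansion would have to follow infection, and yours comes before it. You infect the full volume at the density where yield plateaus, so there is no reason to add a day.

Book Wednesday. Have about 4 × 10¹¹ pfu ready per flask, and allow at least an hour for PEG precipitation. Labs' results do vary, so include the routine yield gel on 1 mL, with its one-hour digestion, and then purify.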